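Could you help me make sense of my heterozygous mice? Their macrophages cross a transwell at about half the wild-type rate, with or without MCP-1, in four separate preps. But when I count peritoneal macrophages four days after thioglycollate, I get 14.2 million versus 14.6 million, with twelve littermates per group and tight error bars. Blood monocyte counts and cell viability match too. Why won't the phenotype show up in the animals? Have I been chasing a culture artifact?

Probably not. Four preps make the transwell result credible, but a day-4 count can completely hide slower movement. Your deficit is the same with or without MCP-1, which points to basal motility or adhesion, with chemokine sensing intact. I'd consider four explanations, in this order.

- Slow entry and slow exit cancel. At steady state, halving both influx and the per-cell loss rate leaves the count unchanged. This is plausible but unproven, so test exit directly.
- The count has plateaued. Monocytes enter largely in the first day or two, so slower cells have time to catch up. Count Ly6C-high monocytes by flow with beads at about 8, 18 and 48 hours, using Ly6G to exclude neutrophils.
- The assays test different things. Recruitment involves monocytes crossing inflamed endothelium with many redundant signals, while your transwell tests mature macrophages on a filter. One gene copy may be enough for the first job. Test fresh marrow monocytes in the transwell to see whether the defect appears only after differentiation.
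- The defect depends on the culture setup. Stickier or larger cells can look slow on a filter. Count cells on top, underneath and in the lower well, compare 5 and 8 µm pores, and measure speed by time-lapse on fibronectin or in collagen.

I'd start by triggering exit. On day 4, randomize each genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, about ten per arm, and count live F4/80-positive macrophages four hours later, excluding eosinophils. Pilot the LPS first, since wild-type counts must clearly fall. Test the genotype by treatment interaction on log counts. A smaller fall in heterozygotes suggests impaired exit, though adhesion, clotting, death and LPS sensing also affect the drop.

Next, try the 18-hour lavage in six to eight littermates per group. Fewer monocytes then would indicate delayed recruitment.

If that is normal, competitive transfer is more sensitive because each mouse is its own control. Label wild-type and heterozygous marrow monocytes with different dyes, mix them equally, and inject 2 to 4 million intravenously into wild-type mice given thioglycollate a few hours earlier. About 18 hours later, compare the peritoneal ratio with blood and input. Swap dyes in half the recipients.

If exit and entry both match, with narrow confidence intervals, accept that one copy suffices in this model. Homozygous or conditional knockouts, or a wound model that requires crawling through tissue, would then be a better use of mice.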